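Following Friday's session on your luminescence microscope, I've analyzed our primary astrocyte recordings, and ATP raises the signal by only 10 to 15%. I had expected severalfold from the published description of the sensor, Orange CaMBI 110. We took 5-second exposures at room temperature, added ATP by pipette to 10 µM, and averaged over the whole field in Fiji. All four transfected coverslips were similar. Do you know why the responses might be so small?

My best bet is that whole-field averaging is diluting the responses. It mixes responding cells with nonresponders and empty space, and any unsubtracted camera offset inflates the baseline. You can test this on Friday's data. Draw regions around individual cells, subtract a cell-free region from each frame, and normalize each trace to its own baseline, correcting for any steady decay.

The sensor's affinity is the next likely limit. CaMBI 110 is half-saturated at about 110 nM, close to resting astrocyte calcium. The published severalfold range runs from zero to saturating calcium, so your cells may have only twofold or less available.

Check a sister coverslip's orange fluorescence at high magnification too. Overexpressed CaMBI 110 can form puncta, and affected cells give little luminescence and don't respond. If your astrocytes have them, use less DNA or image sooner after transfection, and exclude punctate cells before looking at responses, noting how many.

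The stimulus and timing could also contribute, since uneven mixing and 5-second exposures blunt brief peaks. Next time, try 100 µM ATP at 32 to 37°C, with 1 to 2 second exposures and binning. Include substrate in the addition so its concentration stays constant, and run a buffer control.

Finish each recording with about 5 µM ionomycin in calcium-containing buffer. A large rise means the sensor has room to respond, pointing to ATP delivery or the cells' responsiveness. A small rise in diffusely fluorescent cells after background subtraction suggests it is nearly saturated at rest. In that case, switch to the lower-affinity CaMBI 300, or check a sister coverslip with Fluo-4 to confirm that the cells respond well.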